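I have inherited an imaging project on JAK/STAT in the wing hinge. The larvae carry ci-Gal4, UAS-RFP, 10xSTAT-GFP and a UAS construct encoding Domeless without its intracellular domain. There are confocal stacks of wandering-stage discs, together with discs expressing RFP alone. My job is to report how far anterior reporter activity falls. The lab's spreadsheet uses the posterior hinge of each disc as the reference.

My first concern is whether the posterior is a fair reference. It stops being one when anterior cells lose Stat92E or Dome through RNAi. The pathway then no longer restrains upd, and the surplus ligand escapes to raise posterior signalling, sometimes enough to produce ectopic wing. Dividing by that raised value exaggerates the inhibition.

These larvae, though, express the truncated receptor. It still binds Upd but cannot signal, so it holds ligand in the territory it inhibits. The route to overstimulating the posterior is closed, and I can use the spreadsheet as it stands.

1. I will keep undamaged discs of matching stage and confirm that acquisition settings agree and that GFP is not saturated.

2. I will locate the compartment boundary from RFP and outline the anterior and posterior hinge from the tissue folds. Drawing around bright GFP would leave out the very cells that are most inhibited.

3. I will project the same depth of epithelium on both sides, subtract background and record mean GFP in each outline.

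4. For every disc, I will calculate R as anterior mean divided by posterior mean. This cancels much of the variation in brightness between specimens.

5. I will do the same for the RFP-only discs, since the two sides of a normal hinge need not be equally bright. The percentage reduction is 100 × (1 − mean experimental R / mean control R).

6. I will plot the individual ratios and give a confidence interval, counting each larva once.

Some anterior signal may remain, because this construct can give a milder block than RNAi. I will report whatever reduction I measure as a loss of reporter signal, without calling it a complete shutdown. No additional crosses or ligand stains are needed to answer the question.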